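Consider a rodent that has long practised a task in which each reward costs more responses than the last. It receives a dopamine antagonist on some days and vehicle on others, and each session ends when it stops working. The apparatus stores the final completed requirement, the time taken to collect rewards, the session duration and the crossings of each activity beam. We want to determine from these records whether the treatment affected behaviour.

These records arise from two kinds of behaviour that can differ in drug sensitivity. Breakpoint and collection latency reflect trained, cued actions, while beam crossings also capture spontaneous movement.

Suppose spontaneous movement declines above exposure S, and trained responding declines above exposure T. If S is lower than T, any exposure between them reduces activity while sparing performance. Intact performance therefore suggests only that exposure is below T. It cannot establish that exposure is below S, so movement needs its own prediction and test.

A beam's count N equals its average crossing rate r multiplied by session duration d. Since the animal determines d, recover r = N/d for each beam. Then calculate r(drug)/r(vehicle) within each animal.

Ratios reliably below one, alongside a steady breakpoint, indicate an active drug. Exposure may still be rising, so pilot a longer delay before a larger dose.

That S lies below T has limited support and is not universal. Check it by measuring both behaviours across doses and delays in your own task.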